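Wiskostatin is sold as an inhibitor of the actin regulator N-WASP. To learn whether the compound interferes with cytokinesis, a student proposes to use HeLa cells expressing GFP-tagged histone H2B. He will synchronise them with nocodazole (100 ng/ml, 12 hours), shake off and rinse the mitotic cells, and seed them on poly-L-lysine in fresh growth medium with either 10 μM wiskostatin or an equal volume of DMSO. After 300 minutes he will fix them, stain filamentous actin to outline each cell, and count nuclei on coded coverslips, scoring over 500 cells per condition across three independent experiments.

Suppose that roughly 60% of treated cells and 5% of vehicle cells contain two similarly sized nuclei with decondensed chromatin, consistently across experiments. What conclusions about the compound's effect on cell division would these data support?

Let's follow the cells. Shake-off gives us mitotic cells and leaves most interphase cells behind. Rinsing removes nocodazole, whose effect reverses quickly. Could lingering spindle damage cooperate with wiskostatin? It would have to cause most of the excess, yet vehicle cells with the same history divide well. Also, two similar nuclei suggest a working spindle, whereas serious damage would give arrest, micronuclei or one large nucleus. A major contribution is unlikely.

After seeding, each cell can stay arrested, detach, divide or exit mitosis undivided. Could fixation and washing preferentially remove normal daughters? Turning 5% into 60% would require nearly thirtyfold selective loss, which is implausible on poly-L-lysine. At scoring, touching daughters could pass for one cell, but actin outlines and five hours to separate make that unlikely on this scale. Each successful division also contributes two cells, so 60% binucleate corresponds to roughly 75% failed divisions if losses are small.

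We can conclude that 10 μM wiskostatin strongly impairs cytokinesis in these synchronised HeLa cells while allowing chromosome segregation and mitotic exit. The counts do not tell us whether furrows fail to form or later regress, or whether N-WASP is the responsible target.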